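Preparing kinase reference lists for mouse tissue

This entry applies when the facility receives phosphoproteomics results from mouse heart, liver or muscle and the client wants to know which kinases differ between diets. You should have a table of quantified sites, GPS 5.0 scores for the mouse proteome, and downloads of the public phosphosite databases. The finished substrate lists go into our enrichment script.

1. Measure overlap at all three stringencies, separately by predictor and kinase class. Using known phosphosites, count kinases whose intersection with another set reaches about half their union. Stricter can be worse: human GPS 5.0 tyrosine sets converge, across families, from 15% to 4% false-positive rate. Mouse needs its own check.
2. Plot kinases per site at high stringency against database listings. A rise suggests that top scores favour well-studied sites, a possible but unproven cause.
3. Use the least overlapping setting with adequate coverage, because enrichment cannot distinguish kinases with nearly identical lists.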